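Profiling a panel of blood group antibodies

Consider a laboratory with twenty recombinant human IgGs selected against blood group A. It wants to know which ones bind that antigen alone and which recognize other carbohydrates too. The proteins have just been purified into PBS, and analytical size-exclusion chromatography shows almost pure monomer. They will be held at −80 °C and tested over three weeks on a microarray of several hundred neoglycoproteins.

The decisive step comes before the first freeze. Bring each sample to 0.2 M trehalose or 1% bovine serum albumin, then divide it into portions that will be thawed once. Unprotected IgG can acquire selective-looking reactivity on freezing, so a specific antibody may be wrongly rejected as cross-reactive.

Repeating the chromatography cannot exclude this damage, because the trace may hardly change. Instead, examine array features prone to false binding, such as dinitrophenylated albumin and a Kdo trisaccharide. Unexpected signal there calls for retesting a fresh preparation, since stabilizers cannot be relied on to repair earlier damage.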